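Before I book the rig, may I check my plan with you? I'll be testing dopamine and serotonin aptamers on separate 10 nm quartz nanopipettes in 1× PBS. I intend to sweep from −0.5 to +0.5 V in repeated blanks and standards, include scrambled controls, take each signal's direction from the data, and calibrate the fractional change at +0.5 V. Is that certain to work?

For those aptamers, that opening and that buffer, the approach works, although an individual tip can still be faulty. Both sensors respond on the low-current side, with the pipette positive to the bath. Dopamine pushes the current down and serotonin pushes it up, despite their equal charge.

Dopamine's full effect is only around 10% and levels off near 1 nM, so start with femtomolar standards and compare changes with your blank drift. Never reject a tip just because negative bias shows nothing. Book the rig and calibrate at +0.5 V as planned.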